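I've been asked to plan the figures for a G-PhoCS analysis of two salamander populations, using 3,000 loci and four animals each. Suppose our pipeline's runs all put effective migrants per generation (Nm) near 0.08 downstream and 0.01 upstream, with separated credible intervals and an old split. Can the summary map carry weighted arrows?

Arrows would give weight to error bars calculated inside one procedure, and those can miss how an answer shifts when the procedure changes. The network layer best matching a brain region, for instance, can replicate across listeners yet change with the comparison metric.

The G-PhoCS version is that size and direction can change between runs, probably because heavily mixed populations preserve little directional information. But that trouble appears when either Nm exceeds about 1. My larger value would be less than a tenth of that, with the runs already agreeing, which is just where directional estimates can be reported.

I'll draw both arrows, weight them by Nm, and label each with its estimate and credible interval.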